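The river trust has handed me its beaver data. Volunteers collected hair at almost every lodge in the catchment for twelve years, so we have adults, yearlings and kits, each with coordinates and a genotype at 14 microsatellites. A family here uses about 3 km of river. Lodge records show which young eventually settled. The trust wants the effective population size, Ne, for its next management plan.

Kits and yearlings still live at home, so I need to thin these family clusters before estimating Ne from sibling frequency. My biggest decision is how far that thinning reaches.

Clearing out relatives along whole tributaries feels safe, since fewer siblings should mean a higher Ne. In densely sampled wolves, though, going well beyond territory scale can lower the estimate by a third or more. Losing settled neighbours or shrinking the sample might explain that. The evidence is thin and the cause untested, so I must check what happens in beavers.

First I'll split the records into periods of one beaver generation. I'll simulate pairs of known kinship from our allele frequencies to find a relatedness threshold for first-degree relatives. Then I'll drop one member of each such pair only when they were sampled within about 3 km of each other.

Next I'll run COLONY's full-likelihood method with a mating system suited to these families, keeping sample size of the same order as Ne. I'll repeat at 1.5 and 6 km and report every estimate with its sample size. If random subsamples of matching size fall just as far, sample size is the likely explanation. Differences between cutoffs say nothing about population trend.

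The lodge records give me a benchmark: Ne = (kN − 1)/(k − 1 + V/k). N counts territorial adults, and k and V are the mean and variance of lifetime offspring that gained territories, using completed lives only. I'll favour the distance that tracks this across periods, using each period's final years if numbers were growing. Pack count approximates Ne in wolves, but I can't assume that for beaver families.

Finally, I'll calculate linkage disequilibrium estimates within local genetic groups no more than twice the mean dispersal distance in radius. If FST is below about 0.2, I'll sum them and look for rough agreement with COLONY.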